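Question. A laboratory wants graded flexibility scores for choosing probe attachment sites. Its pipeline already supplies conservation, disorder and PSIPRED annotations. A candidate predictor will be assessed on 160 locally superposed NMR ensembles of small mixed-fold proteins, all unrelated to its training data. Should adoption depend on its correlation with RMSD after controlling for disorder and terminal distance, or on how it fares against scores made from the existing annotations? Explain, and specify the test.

Model answer. Memorisation is the familiar danger, but the test proteins are unrelated to those used in training.

The important feature is that a graded quantity is partly determined by a category that is already cheap to predict. Any score reflecting the category inherits its association with the quantity. Adjusting for other variables leaves that borrowed success largely intact.

Here the category is secondary structure. Loops usually vary more than strands and helices, including within the ordered middle of a chain. A program that only detects loops could therefore pass the first test. The laboratory would then trust it to choose between sites about which it knows nothing more than PSIPRED does.

The second way is better, provided that the deciding opponent is the rule coil > strand > helix. Established disorder and B-factor predictors do not reliably beat this rule, so outscoring the disorder annotation is insufficient. Recode the PSIPRED calls as 3, 2 and 1 respectively. Within each protein, calculate Spearman correlations with tied ranks averaged, and take d = ρ(candidate) − ρ(rule). Adoption should require a positive median d and a significant Wilcoxon signed-rank test. Any partial correlation should also control for secondary structure.

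To judge the size of the achievement, score CABSflex from one experimental model per protein, treating about 0.6 as very good and 0.7 as excellent.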